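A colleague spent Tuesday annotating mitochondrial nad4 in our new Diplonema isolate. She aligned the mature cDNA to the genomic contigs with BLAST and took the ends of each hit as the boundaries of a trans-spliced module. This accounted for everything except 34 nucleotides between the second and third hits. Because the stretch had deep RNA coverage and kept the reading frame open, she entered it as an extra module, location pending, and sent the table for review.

The extra entry is premature. Diplonemid module ends often carry dense A-to-I and C-to-U editing, which stops BLAST early, so those nucleotides may belong to a module she already has. Coverage and an open frame fit either explanation. She should extract about 50 genomic bases after the second hit and before the third, in transcript orientation, and continue both alignments without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. If either flank or both together explain the stretch, she should move the boundaries, record the edits and delete the extra module.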